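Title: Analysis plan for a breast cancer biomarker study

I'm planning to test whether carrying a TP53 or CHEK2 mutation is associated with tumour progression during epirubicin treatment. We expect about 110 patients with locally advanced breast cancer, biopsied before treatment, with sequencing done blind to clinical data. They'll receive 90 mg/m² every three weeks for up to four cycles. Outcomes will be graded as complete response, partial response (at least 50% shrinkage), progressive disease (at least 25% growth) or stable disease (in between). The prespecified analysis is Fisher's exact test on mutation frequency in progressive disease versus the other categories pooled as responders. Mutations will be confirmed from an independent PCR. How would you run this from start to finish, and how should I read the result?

Pooling stable disease with responses would mislead if you were asking about shrinkage. Your question is progression, and stable tumours have not progressed, so the grouping fits. It was also fixed in advance and applies equally to carriers and non-carriers. Just label that group "non-progressors".

Define qualifying mutations beforehand, sequence the pretreatment biopsies blind and confirm each mutation by independent PCR. Measure tumours consistently at baseline and each cycle, retaining patients who stop early for progression. Lock both datasets, then tabulate mutation in either gene against progression. Run the two-sided Fisher's test and report each group's progression rate, the odds ratio and its exact 95% confidence interval. Show counts for all four categories too.

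If only roughly 10 to 20 patients progress, the interval will be wide, and a non-significant result will not exclude a moderate association. An odds ratio above one with p below 0.05 means that carrying a mutation is associated with progression during epirubicin treatment.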